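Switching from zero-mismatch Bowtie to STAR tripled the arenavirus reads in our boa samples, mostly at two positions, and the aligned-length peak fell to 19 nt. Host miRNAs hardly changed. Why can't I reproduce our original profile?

STAR is most likely recovering real viral reads that Bowtie rejected because of a nontemplated 5' G. LCMV yields abundant 20-nt RNAs made of that G plus 19 terminal bases, and your virus may do the same. STAR soft clips the G and aligns 19 nt, while zero-mismatch Bowtie discards the read. Host miRNAs mostly match exactly and map either way.

Pull the reads at those two positions and compare their full sequences, lengths and CIGAR strings.

- If they sit at segment ends, look for 1S19M with a leading G, or 19M1S with a trailing C on the reverse strand. Divergent segments could also explain clipping. Boas often carry several L and S variants, so extend the reference, with complete termini.
- If the whole reads match boa RNA, such as tRNA or rRNA fragments, they're false hits, since STAR by default needs only about two thirds of a read to match. Map to host and virus together, and check uninfected samples.
- If the clipped bases are adapter or randomized linker, fix the trimming.

To reproduce the original, use the same trimmed reads and reference with --alignEndsType EndToEnd, --outFilterMismatchNmax 0 and --alignIntronMax 1, using an index without splice annotations. Discard alignments with indels and match Bowtie's multimapper handling, counting each read once. If the profiles still differ, rerun the original Bowtie command and compare read IDs. A one-mismatch pass checks for strain divergence.

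If the G is there, I'd use STAR for the size profile, accepting up to three clipped bases and including them in read length. Tally the terminal G reads separately, since they're probably largely Dicer-independent and can spill into the 21–23-nt window. Keep other terminal reads, which may include siRNAs.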